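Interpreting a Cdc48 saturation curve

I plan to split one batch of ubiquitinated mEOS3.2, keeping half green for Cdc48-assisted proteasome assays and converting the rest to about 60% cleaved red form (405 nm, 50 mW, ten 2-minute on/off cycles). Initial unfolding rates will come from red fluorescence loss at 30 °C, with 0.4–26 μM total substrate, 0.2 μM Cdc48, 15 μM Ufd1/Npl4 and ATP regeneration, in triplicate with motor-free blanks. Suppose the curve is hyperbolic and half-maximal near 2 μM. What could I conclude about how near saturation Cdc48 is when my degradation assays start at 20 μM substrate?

Cdc48 would be close to saturation at the start, working at roughly 90% of its maximal rate, since 20/(20 + 2) is about 0.91. Your titration extends past 20 μM, so this needs no extrapolation, and it applies at matching temperature, ATP and Ufd1/Npl4 concentrations.

Could the red form give a misleading value for the green? Its backbone is cleaved, which prevents refolding and may alter the absolute unfolding rate. However, Ufd1/Npl4 recruits substrate through the ubiquitin chain, and threading begins on a ubiquitin. Both halves carry chains from the same batch, and ubiquitin does not absorb at 405 nm. The green form would need a half-maximal concentration above 5 μM just to bring saturation below 80%, and if its intact barrel took longer to unfold, that would tend to keep the motor more occupied.

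You can therefore treat the initial degradation rates as measured with Cdc48 nearly saturated. Doubling the substrate would raise its unfolding rate by only about 5%.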